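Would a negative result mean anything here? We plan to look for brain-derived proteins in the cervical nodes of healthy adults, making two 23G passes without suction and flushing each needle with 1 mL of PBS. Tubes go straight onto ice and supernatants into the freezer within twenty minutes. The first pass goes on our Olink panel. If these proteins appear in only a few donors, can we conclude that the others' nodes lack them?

Best answer: Degradation is the usual suspect, but your quick, cold handling makes it unlikely. I'd ask instead how much material reaches the tube. When a trace of sample is washed into a large volume, a poor pickup pushes real constituents below detection. Your needle's contents are diluted a hundredfold or more, so your negative donors could simply be poorly sampled.

You have probably chosen the weaker tube, too. On limited evidence, second passes give richer, more consistent profiles, possibly because the first puncture loosens tissue. They can look bloody, but equally diluted blood doesn't account for their signal.

Assay the first flush of the second pass, taken from the same node with a fresh needle, and keep it unpooled. Alongside it, run finger-prick blood collected in an identical needle and flushed with 1 mL of PBS. Report anything still missing from that second pass as undetected, rather than absent.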